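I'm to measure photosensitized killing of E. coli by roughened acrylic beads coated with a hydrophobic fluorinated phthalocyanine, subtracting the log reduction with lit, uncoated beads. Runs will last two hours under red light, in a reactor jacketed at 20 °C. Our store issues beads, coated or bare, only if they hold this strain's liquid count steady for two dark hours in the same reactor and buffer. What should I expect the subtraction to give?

Lamp heat is the usual worry, but the jacket takes care of that.

More interesting is that my control presents a different surface to the cells. A control with its own way of lowering the readout eats into the apparent effect. Bare rough acrylic can do so, probably by adhesion, while the fluorinated coating can nearly abolish the loss, leaving the kill understated.

That requires the bare beads to lose cells that the coated ones don't, even without light. Any beads I'm issued will have negligible dark loss under my exact conditions, so there's no such background to subtract wrongly. The lit bare run will reflect only damage from illumination, which I do want removed. I expect a fair estimate, and I'll run both bead types in triplicate and subtract as planned.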